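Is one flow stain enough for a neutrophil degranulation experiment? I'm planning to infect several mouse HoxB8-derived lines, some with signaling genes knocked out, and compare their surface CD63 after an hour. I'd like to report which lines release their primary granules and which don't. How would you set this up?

Measure released myeloperoxidase (MPO) from the very wells you stain, and include unstimulated wells for every line.

CD63 can mislead in two ways. *Yersinia* YopH blocks MPO release yet leaves about half the usual CD63-positive fraction, though separate assays at different doses make that comparison imperfect. Several signaling knockouts also lower resting CD63 without reducing its fold rise.

Subtract each line's baseline and compare inhibition relative to parental cells across three independent experiments. Use CD63 where the readouts agree within noise. Otherwise, confirm with elastase and report release from the cargo.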